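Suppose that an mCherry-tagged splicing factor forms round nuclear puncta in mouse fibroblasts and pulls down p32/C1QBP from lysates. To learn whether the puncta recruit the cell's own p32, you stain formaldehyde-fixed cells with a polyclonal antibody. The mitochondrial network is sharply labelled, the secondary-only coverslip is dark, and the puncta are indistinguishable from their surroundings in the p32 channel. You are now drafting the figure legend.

Test the same antibody on puncta containing fluorescently tagged p32 before describing the protein as absent. An antibody may label its target in mitochondria, nucleoplasm and even cytoplasmic clumps while overlooking it in nuclear puncta. Showing that anti-mCherry gets in can falsely reassure you, since p32's epitopes may still be concealed.

1. Put GFP at the N-terminus of p32 lacking roughly its first 75 residues, checking that the epitopes remain. Full-length p32 is expected to go to mitochondria.
2. Express this alone and with the splicing factor, and stain as before, using far-red detection.
3. Confirm staining of fusion outside puncta, then find puncta by GFP.
4. In each of these two channels, subtract background and divide punctum intensity by neighbouring nucleoplasmic intensity.

Write "no detectable enrichment" only if the antibody mirrors GFP enrichment in the splicing factor's puncta. Otherwise, write "undetermined". If the antibody misses green puncta, try another fixation or antibody and repeat the test, or tag the endogenous gene. These remedies are unproven, and evidence for the failure itself is narrow and qualitative.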